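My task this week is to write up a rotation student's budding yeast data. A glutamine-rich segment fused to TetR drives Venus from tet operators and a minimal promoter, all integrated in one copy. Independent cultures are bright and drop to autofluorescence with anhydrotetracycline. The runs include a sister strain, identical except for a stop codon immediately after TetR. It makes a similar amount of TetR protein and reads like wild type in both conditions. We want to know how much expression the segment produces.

I'd like to use the signal that the drug removes. That would mislead me if TetR drove the reporter on its own, as it can in Plasmodium berghei, because the drug would remove that baseline too and I'd assign it to the segment. Here the stop-codon strain is a matched TetR-only control. Its protein is present and its reporter is silent, so the ordinary reading stands and I have no baseline strain to build.

I'll apply the same single-cell gate to every file and take mean Venus fluorescence. For each independent experiment, I'll calculate untreated fusion minus treated fusion, then report the average with a confidence interval. This is effectively the excess over the sister strain, which I'll use for the significance test. A background-corrected ratio to that strain would be meaningless, with a denominator around zero.

Percent repression goes in a separate sentence about the switch. Provided the test holds, I'll write that the segment activates this reporter in yeast, and plot the sister strain beside it.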